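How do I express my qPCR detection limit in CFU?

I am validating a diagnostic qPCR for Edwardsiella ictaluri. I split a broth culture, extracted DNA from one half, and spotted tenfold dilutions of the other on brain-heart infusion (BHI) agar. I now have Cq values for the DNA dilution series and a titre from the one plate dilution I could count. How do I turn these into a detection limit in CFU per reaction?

Best answer: Normally you would scale the plate titre to the amount of culture in each reaction, but a titre from plain BHI may be too low, making your assay look too sensitive. E. ictaluri can form patches instead of colonies on that agar, probably because peroxide stops lone cells while crowded cells detoxify it.

Repeat the paired extraction and count with a fresh culture and catalase plates. Cool autoclaved BHI agar to 45–50 °C, add freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL, and pour. Incubate the spotted plates at 30 °C, read them after a night and at 48 hours, and use stable counts of separate colonies.

CFU/mL is mean colonies per spot times the dilution factor, divided by spot volume in millilitres. Multiply this by the millilitres of original culture represented in your lowest reliably positive reaction to get CFU equivalents.

The catalase fix rests on experience with one strain, and the size of the undercount is unknown. Spot plain BHI alongside to see whether your strain is affected.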